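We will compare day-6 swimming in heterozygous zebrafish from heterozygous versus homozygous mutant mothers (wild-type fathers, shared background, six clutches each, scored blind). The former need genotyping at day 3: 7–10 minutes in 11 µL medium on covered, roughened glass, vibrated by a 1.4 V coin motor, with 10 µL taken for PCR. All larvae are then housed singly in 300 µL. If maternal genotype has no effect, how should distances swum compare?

The thing to weigh is that only the larvae from heterozygous mothers are genotyped, so any lasting effect of that handling would look like a maternal effect. Vibration on roughened glass works by rubbing off surface cells, and it could conceivably damage the fin fold or lateral line, or stress the animals.

To change your answer, though, that damage would have to alter swimming three days later. A small coin motor at 1.4 V gives mild agitation, the larva stays in liquid, and PCR needs very few cells. Larval skin closes small wounds within minutes to hours, lateral line hair cells regenerate in roughly two to three days even after extensive loss, and an acute stress response subsides much sooner. A superficial abrasion on day 3 is therefore unlikely to shift day-6 distance appreciably against the normal variation between larvae and clutches.

The small volumes also deserve a thought. The cover limits evaporation, and ten minutes in a shallow 11 µL drop is too short for oxygen to run out. Taking 10 µL leaves the larva barely wet, but that is harmless if you add medium promptly. The subsequent housing in 300 µL is shared by both groups, so it should not separate them.

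If maternal genotype has no effect, I would expect the two groups of heterozygotes to swim about the same distance, with overlapping clutch means and no consistent deficit in the genotyped group. You could put the offspring of homozygous mothers through a sham run to make the handling identical, but the comparison is reasonable as planned, and I would not readily blame a clear, consistent difference on the genotyping.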